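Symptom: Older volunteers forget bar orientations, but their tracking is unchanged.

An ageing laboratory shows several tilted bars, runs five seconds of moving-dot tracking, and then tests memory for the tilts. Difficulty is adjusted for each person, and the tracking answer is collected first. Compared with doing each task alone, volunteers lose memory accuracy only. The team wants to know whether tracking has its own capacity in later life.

The likely cause is the trial order. With tracking enclosed in the retention interval, people can give it priority while the stored tilts bear the loss. Individual adjustment and answering tracking first leave that imbalance intact.

To correct it, show the bars and target rings together for about 1.2 seconds. During motion, remove the rings and replace the bars with plain discs. Then stop the dots, ring one and restore the bars at the same moment. Make the ringed dot a target on half the trials, and change one tilt on half. After both probes appear, request just one randomly chosen judgement.

Recalibrate to about 70% correct and use matching displays for single-task blocks. With roughly 250 responses per task and condition, calculate each person's costs as single-task log odds minus dual-task log odds, where log odds are ln[p/(1−p)] for accuracy p.

Positive costs for both tasks indicate competition, possibly during encoding. The procedure rests on small samples, so check that your older volunteers have enough viewing time and agree individually with the average.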